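Excision repair sequencing is meant to show where cells cut out damaged DNA. I read that some polymerases also amplify fragments lacking an end adapter, probably by priming on similar bases inside them. Software trims those bases away, and the shortened reads suggest cuts in the wrong place.

Isotopic TMAB tags are meant simply to label peptides for comparison. Impurities in them can also iodinate tyrosine and histidine, draining the expected peptide as though an enzyme had cleaved it. The mechanisms differ, but in each case the preparation manufactures forms that nobody asked for.

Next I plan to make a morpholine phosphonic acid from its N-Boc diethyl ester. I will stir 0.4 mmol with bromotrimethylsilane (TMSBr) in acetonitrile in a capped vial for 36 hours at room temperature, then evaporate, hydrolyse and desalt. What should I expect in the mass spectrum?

I too am counting on a mixture to do only one kind of chemistry. Ethyl bromide from the esters corresponds to the tag impurity, and my unmasked nitrogen to the tyrosine or the internal priming site. So I suspect less target than intended, plus an N-ethyl peak 28 units higher that I could misread as leftover monoester. I can't predict its size, and the precedent is with piperidines.

There, ethyl bromide can alkylate the amine without warming, and omitting base doesn't reliably stop it. Unlike bad reads, this impurity can't be deleted afterwards. I'll run two small trials, one as planned and one containing 3-mercaptopropyl silica and triethylamine, at three to four equivalents of thiol, six of base and five of TMSBr. After desalting, I'll distinguish N-ethyl methylene near 3.2 ppm from ester near 3.9, using COSY where ring signals overlap. Unless the plain trial is clean, both additives stay.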